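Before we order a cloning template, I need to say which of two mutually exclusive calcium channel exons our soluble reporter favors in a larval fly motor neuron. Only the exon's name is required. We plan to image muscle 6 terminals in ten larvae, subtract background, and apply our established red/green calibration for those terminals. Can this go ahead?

I'd be letting one end of a cell speak for the rest, which is risky wherever a signal varies with position. This one does: for an unknown reason, terminals exaggerate the dominant exon's lead relative to somata. If I needed a somatic percentage, I would probably overestimate it.

But I only need the winner. The shift strengthens the existing preference, leaving the same exon ahead in both places, so it can't change my answer even if it is large.

I'll run the plan unchanged, average the calibrated terminal ratios by larva, and name the exon that the reporter favors. Imaging somata too would add nothing to this decision.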